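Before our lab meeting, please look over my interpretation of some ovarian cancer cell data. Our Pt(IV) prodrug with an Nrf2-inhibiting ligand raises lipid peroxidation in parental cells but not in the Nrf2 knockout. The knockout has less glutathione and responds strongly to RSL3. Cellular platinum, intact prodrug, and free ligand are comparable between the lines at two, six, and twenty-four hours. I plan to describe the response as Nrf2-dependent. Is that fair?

That wording is fair. Such a result becomes ambiguous when deleting Nrf2 also cuts uptake or slows the reduction that activates the prodrug. Labs report differing results on this, so each compound needs checking, and your time course has done it. Both lines accumulate and release the drug alike, which the lower glutathione does not override.

Proceed with your presentation. Show vehicle and treated peroxidation values for each line, include RSL3 to demonstrate room for an increase, and place the drug measurements beside them. State that the data support Nrf2 dependence.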